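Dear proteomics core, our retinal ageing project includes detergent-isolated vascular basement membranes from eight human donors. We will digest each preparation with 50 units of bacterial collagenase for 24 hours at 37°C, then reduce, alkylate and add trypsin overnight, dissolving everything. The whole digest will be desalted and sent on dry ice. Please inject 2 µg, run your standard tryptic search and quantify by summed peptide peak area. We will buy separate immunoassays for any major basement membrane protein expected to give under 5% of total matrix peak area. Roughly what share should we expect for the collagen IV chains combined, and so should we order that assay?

Collagen IV probably makes up half or more of the protein in adult vascular basement membrane, and its crosslinked network will survive detergent isolation. Your threshold concerns peak area, however, so what matters is how much of that collagen reaches the search as recognisable peptides.

The collagenase step removes most of it from the count. The enzyme cuts the triple helix into short glycine-led fragments, many of which will wash through the desalting column. Those retained will mostly lack tryptic ends and often carry hydroxyproline, so our standard search will miss them. Dissolving everything does not prevent this loss.

The C-terminal NC1 domain has a different fate. It resists collagenase, stays in the tube because you discard no fraction, and yields ordinary tryptic peptides after reduction and alkylation. Its crosslinks compromise only a few of those peptides. It represents about a seventh of each chain, so a preparation containing 50% collagen IV would contribute seven parts of countable collagen against fifty parts of other protein, or about 12%. At 70% collagen IV, the share becomes 25%. Falling below 5% would require a starting content under roughly 27%, which is unlikely in this tissue. Laminin, nidogen and perlecan also lose countable peptides to glycosylation and crosslinking, which works in collagen's favour.

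The collagenase itself could occupy a sizeable part of the 2 µg injection, but it is excluded from a matrix-only denominator, and abundant NC1 peptides should remain easy to detect. Age-related glycation will block some cleavage sites, though hardly enough to erase this margin.

Expect the collagen IV chains together to give roughly 20% of matrix peak area, plausibly 10–40%, and do not order that assay. I am fairly confident they will clear 5%, although less sure of the exact share. Report the figure as mainly NC1-derived signal, since it will understate collagen IV's share by mass.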